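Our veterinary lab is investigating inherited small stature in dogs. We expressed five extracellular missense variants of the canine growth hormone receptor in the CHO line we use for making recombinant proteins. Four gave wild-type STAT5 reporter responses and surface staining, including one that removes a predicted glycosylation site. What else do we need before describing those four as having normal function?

You need to see them work in other cells. A line used for protein manufacture may fold a marginal receptor that a dog's liver cannot, making both your measurements look healthy. The evidence is slight, comes from another receptor and host, and does not establish folding as the cause, so check directly.

1. Repeat the assay in liver-derived cells, preferably canine, and in an unrelated non-production line. Run CHO alongside with identical constructs, readout and timing.
2. Include wild type, empty vector, benign variants, a binding-defective variant and, if available, a mild folding mutant. Cells in which that last mutant looks healthy cannot clear your variants.
3. Keep DNA below saturation, correct for transfection efficiency, and calculate (variant − empty vector)/(wild type − empty vector) within each host. Stain for surface receptor in each too.
4. Set cutoffs from each host's controls. Two passes outside CHO mean normal function, two failures mean damaging, and a split is host-dependent.

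Watch the glycosylation variant most closely, but retest all four.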